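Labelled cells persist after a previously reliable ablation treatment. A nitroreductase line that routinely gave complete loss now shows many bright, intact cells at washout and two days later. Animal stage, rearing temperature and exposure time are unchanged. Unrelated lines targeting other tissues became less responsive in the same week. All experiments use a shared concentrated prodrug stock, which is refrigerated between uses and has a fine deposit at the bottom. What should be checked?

Check the shared stock first. The prodrug has most likely precipitated in the cold, leaving the liquid under strength, which would explain unrelated lines failing together.

1. Make a fresh solution from powder, directly in medium at your validated dose. For zebrafish larvae, metronidazole is typically 5 to 10 mM (10 mM is 1.71 mg/ml). Dissolve it completely and protect it from light.

2. Treat siblings with fresh solution, old stock drawn as usual, or vehicle, and include nitroreductase-negative animals in fresh drug for toxicity. Count cells at washout and two days later. If only fresh solution works, discard the stock.

3. For a same-day clue, compare the absorbance of equally diluted old supernatant and a fresh equivalent, at about 320 nm for metronidazole. A deposit that dissolves on warming also supports precipitation, although it doesn't exclude degradation.

4. If fresh solution also fails, check the dilution arithmetic and try another powder lot. Then look for shared changes that week in medium, solvent or animals per volume.

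From now on, prepare the drug on the day and replace it every 24 hours during longer treatments. Avoid compensating with more old stock, since transferred crystals make dosing unpredictable. Repeat experiments run since the last confirmed complete ablation, because surviving cells could have been scored as regeneration.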